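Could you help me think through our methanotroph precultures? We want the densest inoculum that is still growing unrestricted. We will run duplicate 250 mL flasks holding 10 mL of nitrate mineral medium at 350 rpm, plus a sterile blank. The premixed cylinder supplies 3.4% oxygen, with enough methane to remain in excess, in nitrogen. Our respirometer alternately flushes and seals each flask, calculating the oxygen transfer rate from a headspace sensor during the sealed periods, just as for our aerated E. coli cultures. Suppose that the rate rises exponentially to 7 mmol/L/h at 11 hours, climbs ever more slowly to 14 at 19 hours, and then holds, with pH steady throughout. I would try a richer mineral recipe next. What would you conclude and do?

The recorded rate is the fall in headspace oxygen while a flask is sealed. It tracks unrestricted growth only while oxygen uptake per cell stays constant, and it can level off at the supply limit whatever the medium contains.

Acidification does not fit the steady pH, and methane is stated to be in excess. Mineral shortage could slow growth, but oxygen supply needs calculating first. At 3.4% oxygen, saturated medium holds about 0.04 mmol/L. A transfer coefficient of 300 to 400 per hour, plausible for such a small, vigorously shaken volume, gives a ceiling of 12 to 16 mmol/L/h. The plateau sits there. The same flask in air would deliver about 86, which explains why the arrangement seems generous for E. coli.

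Sealing could itself distort the reading in such lean gas. The headspace holds roughly 0.33 mmol of oxygen, and the culture consumes at most 0.14 mmol per hour. Assuming closures of five to ten minutes, oxygen falls by about 4 to 7% of its starting value. That could lower and round the plateau, but it cannot readily explain a bend beginning at half its height.

The long bend therefore matters. Cells with very high oxygen affinity would grow exponentially almost to the ceiling and then turn sharply. Here, at a rate of 7, dissolved oxygen is already down to about 20 micromolar. Methanotrophs need oxygen for methane monooxygenase as well as respiration, so their growth could slow progressively from that level while accumulating biomass keeps total uptake rising. A mineral restriction starting at 11 hours remains possible, but oxygen could explain both features. Either way, the culture at 19 hours is denser but already restricted.

The plateau is very probably set by oxygen transfer, while oxygen is the likelier, less certain, cause of the earlier slowing. Keep the recipe and harvest at about 10 hours, just below 7 mmol/L/h. To seek a denser inoculum, compare a 5 mL fill with the present one, expecting exponential growth to continue to a higher rate before bending.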